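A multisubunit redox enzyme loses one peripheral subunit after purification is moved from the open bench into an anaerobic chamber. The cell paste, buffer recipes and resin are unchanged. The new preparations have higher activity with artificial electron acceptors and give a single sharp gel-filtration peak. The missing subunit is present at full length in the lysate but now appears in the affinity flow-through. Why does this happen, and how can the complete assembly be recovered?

My best bet is that the chamber keeps the enzyme reduced, loosening the subunit before or during loading. Chamber gas usually contains a few percent hydrogen, which can reduce metal centres if the enzyme or lysate has hydrogenase activity. The remaining core can still look excellent, because artificial acceptors often bypass peripheral subunits and oxygen damage is now lower. That mechanism is unproven, so check the alternatives too.

- Chambers often run warm, which favours dissociation. Chill the lysate, buffers and column to 4 °C and load promptly.
- Lysis or loading may have changed with the move. Restore the original method, keep the lysate concentrated and shorten contact with the resin.
- Air may have attached the subunit through an artificial disulfide. Compare an old prep on reducing and nonreducing gels.

To distinguish these, split one anaerobic lysate across small columns run cold and warm, both inside and outside the chamber. Compare the subunit to core ratio in the eluates. Retention in both cold samples implicates temperature, while retention only in air implicates redox state.

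Repeat the prep under the best condition, adding 10% glycerol. If that is air, study the subunit's contacts in aerobic preps, allowing for partial occupancy and cofactor damage, and keep anaerobic preps for activity and active-site work. A hydrogen-free anaerobic atmosphere or less reductant might preserve both, but needs testing.

Failing that, enrich the subunit from the flow-through, add a threefold excess to concentrated core, and gel filter, all under the conditions that favour binding. Confirm recovery by coelution, mass spectrometry and activity with the physiological electron partner, since the dye assay cannot show completeness.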